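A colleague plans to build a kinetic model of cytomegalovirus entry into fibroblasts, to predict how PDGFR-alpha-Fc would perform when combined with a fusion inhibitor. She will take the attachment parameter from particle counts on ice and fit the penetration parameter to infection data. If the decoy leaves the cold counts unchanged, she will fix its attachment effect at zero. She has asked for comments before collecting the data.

The model risks charging the entire block to penetration, which would distort its combination predictions. At 37°C the decoy halves particle retention, even though scant, unmatched evidence suggests normal binding on ice. She should count particles after 20 minutes at 37°C, with and without a 100-minute chase, beside 20- and 90-minute cold arms sharing the stock and dose. Envelope-free capsids will give the penetrated fraction independently. She should model relative delivery as the product of the treated-to-control count and penetration ratios, assigning an immediate deficit to attachment and a chase-only deficit to subsequent loss.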